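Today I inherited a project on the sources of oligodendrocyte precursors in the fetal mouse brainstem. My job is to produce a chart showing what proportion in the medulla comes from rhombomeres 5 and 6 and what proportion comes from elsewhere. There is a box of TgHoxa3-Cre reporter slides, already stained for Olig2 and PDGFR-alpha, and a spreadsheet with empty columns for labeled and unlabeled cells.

Before counting, I need to ask what belongs in that unlabeled column. This transgene marks r5 and the rostral part of r6, so any precursors from caudal r6 would be filed under "elsewhere." Counting more slides won't fix that, and bright r5 labeling won't warn me.

I need MafB-Cre for the total because it takes in all of r6. I'll put it and Egr2-Cre on the existing reporter in separate crosses. For every fetus, I'll divide labeled precursors by all precursors in matched regions.

The MafB-Cre fraction minus the TgHoxa3-Cre fraction will estimate the caudal r6 contribution. TgHoxa3-Cre minus Egr2-Cre will estimate rostral r6, but only if r3 cells, which Egr2-Cre also marks, haven't migrated in.

The evidence for this scheme is modest and concerns neurons. I'll map the three domains myself in matched embryos, using the r5 stripe as my landmark and watching for patchy recombination. I'll also exclude MafB-expressing microglia and check my precursors for late Cre.

Until then, the chart's second category must read "caudal r6 or outside r5/r6."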